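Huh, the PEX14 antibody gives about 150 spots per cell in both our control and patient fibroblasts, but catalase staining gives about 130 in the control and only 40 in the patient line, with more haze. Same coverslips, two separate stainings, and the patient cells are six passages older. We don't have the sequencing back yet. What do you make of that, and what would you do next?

My best bet is a partial defect in matrix protein import in the patient cells. Normal PEX14 counts show that peroxisome membranes are present, while fewer catalase spots with more haze suggest catalase left in the cytosol. Catalase has a weak targeting signal, so it is affected early in mild PEX defects.

The main alternative is culture age, because catalase import also declines as fibroblasts approach senescence, and six passages could matter if the line is slowing down. A staining artifact is less likely, given that it happened twice, although haze can make spot detection undercount.

Next I'd thaw passage-matched cells, ideally with a second control, and co-stain PEX14 with catalase and, separately, with an anti-SKL or ACOX1 antibody. Score the fraction of PEX14 spots containing each marker, cell by cell, since mild defects are often mosaic. If the difference disappears, age was the likely cause. If it persists and other matrix proteins are affected too, a biogenesis defect is likely. Loss of catalase alone could still be a mild PEX defect.

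Meanwhile, blot for ACOX1 and thiolase processing, and request very long chain fatty acid measurements. A few days at 40°C often exaggerates mild import defects, while 30°C can rescue them. When the sequencing arrives, look first at PEX1, PEX6 and the other import genes, and confirm any candidate by complementation.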